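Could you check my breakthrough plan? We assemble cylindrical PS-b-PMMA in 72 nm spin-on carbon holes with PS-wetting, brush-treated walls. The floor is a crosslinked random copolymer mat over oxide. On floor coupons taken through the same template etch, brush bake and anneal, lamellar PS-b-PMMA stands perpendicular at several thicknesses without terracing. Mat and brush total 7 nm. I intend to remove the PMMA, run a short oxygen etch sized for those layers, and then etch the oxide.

Your short breakthrough is the right starting point. It would fall short if PS-wetting walls surrounded a PMMA-wetting floor, as can happen when a styrene-rich brush is grafted directly onto TEOS. Such a floor gathers its own PMMA layer, and the attached PS forms a thick plug beneath the cylinder.

Your coupons show perpendicular lamellae without terraces after the full process, so your floor is effectively neutral. It has no preference to drive that layering, and the cylinder should extend to the mat or very close to it.

Remove the PMMA as planned. Divide 7 nm by the in-hole rate of your directional oxygen plasma and add your normal overetch. If that rate were 1 nm per second, for example, you would etch for 7 seconds plus the margin. Check that the remaining mask is sufficient, then run the fluorocarbon step. Finally, strip the mask and inspect the oxide for open holes of the intended diameter, as with any new recipe. Budgeting for tens of extra nanometers would needlessly consume mask.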